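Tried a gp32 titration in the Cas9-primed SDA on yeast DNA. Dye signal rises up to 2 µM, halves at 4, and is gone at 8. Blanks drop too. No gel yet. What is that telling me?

It looks as though gp32 helps up to about 2 µM and then inhibits the whole reaction, which is normal for this protein. Moderate amounts hold displaced strands open, while an excess coats the primers and their binding sites and prevents annealing. Each gp32 covers about seven nucleotides, so a few micromolar can saturate a typical primer pool.

Because the blanks fall too, you haven't yet shown any gain in specificity. The peak at 2 µM could be target, primer artefact or both. Some of the drop could also be a readout effect, since gp32 can keep dye off single-stranded DNA, or come from salt and glycerol in the stock.

I'd run the gel next, with samples and blanks from 0, 2, 4 and 8 µM. Treat them with proteinase K first, because bound gp32 and Cas9 shift DNA or hold it in the wells. A correct band only in samples means real amplification, matching smears mean background, and plenty of product at 8 µM means the dye was being masked.

Then repeat at 1, 1.5, 2, 3 and 4 µM with storage buffer equalised, and choose the widest time gap between sample and blank, even if it isn't the brightest. Recheck that optimum whenever you change primer concentration. If no level separates them, redesign the primers and use a molecular beacon. Give each primer a 3′ overhang past the Cas9 flap with its own Tm above 50 °C. First-round strands seem to stop at the opposite Cas9, so they can pair only with that overhang, and gp32 weakens the pairing.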